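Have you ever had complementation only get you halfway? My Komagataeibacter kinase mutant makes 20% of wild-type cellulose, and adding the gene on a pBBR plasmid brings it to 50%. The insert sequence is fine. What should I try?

Partial rescue is common with kinases, and my best bet is gene dosage. Many also act as phosphatases, so extra copies from pBBR can push the regulator the wrong way.

First compare wild type and mutant, each carrying either empty vector or your construct, in the same medium. That helps separate the main causes:

- If the construct lowers cellulose in wild type relative to empty vector, suspect excess kinase. Use a single chromosomal copy with its native promoter.
- If empty vector alone lowers it, the plasmid or antibiotic is costing you yield, and your 50% may be nearly full rescue against the proper control.
- If wild type is unaffected, check for plasmid loss by plating cellulase-digested pellicle with and without antibiotic. Then use RT-qPCR to look for weak kinase expression or polarity on downstream genes, which would call for a better promoter or the whole operon, respectively.
- If rescue varies between transformants, suspect spontaneous cellulose-negative cells, which Komagataeibacter readily accumulates in shaken culture. Restreak, test three or four colonies and keep precultures static.

The decisive fallback is to restore the gene at its original locus, with a silent change to distinguish it from the parent. Full recovery ties the defect to your mutation, while continued low yield points to a second mutation and means remaking the mutant.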